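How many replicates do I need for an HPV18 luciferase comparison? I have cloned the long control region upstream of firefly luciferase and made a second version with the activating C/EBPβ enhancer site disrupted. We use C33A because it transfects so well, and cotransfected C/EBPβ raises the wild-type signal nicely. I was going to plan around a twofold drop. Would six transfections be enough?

In C33A, expect a mutant/wild-type ratio near 1, however many replicates you run. The same mutation can cut activity about fourfold in HeLa or primary keratinocytes. C33A has little or no BRM and BRG1, the SWI/SNF ATPases that assist C/EBPβ, although that explanation is untested. Your cotransfection doesn't show that the site works, because excess factor may act indirectly.

The evidence is limited and labs disagree, so check by piloting both plasmids in C33A and HeLa with a known activating-site mutant. Then calculate replication in a host where that control loses activity.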